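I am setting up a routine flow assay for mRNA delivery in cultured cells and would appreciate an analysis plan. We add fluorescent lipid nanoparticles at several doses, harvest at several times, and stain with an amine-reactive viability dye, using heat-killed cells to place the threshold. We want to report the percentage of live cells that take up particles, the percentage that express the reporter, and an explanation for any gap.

Before explaining any gap, plot the particle-positive, reporter-negative cells on forward versus side scatter and check them with propidium iodide (PI) and Annexin V. Even empty nanoparticles can damage cells within hours. Those cells lose forward scatter and express almost nothing, yet show nearly normal uptake. Your dye may accept many as live, making injury resemble slow expression or failed endosomal escape.

1. Exclude debris and doublets, taking care to retain small cells. Using untreated wells as the reference, draw separate gates for the main population and any population shifted down in forward scatter.
2. Incubate an unfixed portion with PI at 5 µg/mL and titrated Annexin V in binding buffer containing calcium. Allow 15–30 minutes in the dark at room temperature, dilute with binding buffer, and run without washing. If colours overlap, stain parallel wells given unlabelled particles with non-fluorescent cargo.
3. Call cells live when they have main-population scatter and neither stain. Use your dye alone only after it matches these stains on nanoparticle-treated cells. Detecting heat-killed cells does not establish that.
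4. Classify the non-expressers. Those with low scatter and positive staining are damaged or dying. Delay or poor escape is worth considering for the healthy ones.
5. Quantify the error. With d as the damaged share of singlets and e as the share of singlets your dye excludes, the damaged share of your original live gate is (d − e)/(1 − e). If they express nothing, transfection is understated by that proportion.
6. Report frequency, absolute count, uptake and expression for both populations at every dose and time. A gap can close because cells were lost.

The dye might miss about half the damaged cells, although that estimate applies only to eFluor 450 at 1:2,500 in HeLa cells. Step 3 tests your own conditions. Where scatter stays put and the stains agree, standard gating is enough.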